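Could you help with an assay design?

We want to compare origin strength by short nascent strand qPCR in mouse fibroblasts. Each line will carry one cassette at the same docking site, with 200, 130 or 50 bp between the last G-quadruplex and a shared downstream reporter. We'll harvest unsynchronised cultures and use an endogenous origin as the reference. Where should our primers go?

Most people would worry first about differing chromatin surroundings, but your common docking site takes care of that.

I'm more interested in the changing gap between the source and the obvious place to measure. Sample a slope at different points and you will find differences even when nothing else has changed. Plankton survey ships can miss regional warming altogether, probably because their routes wander towards cooler water over the decades.

One reporter amplicon would similarly creep 150 bp towards the motifs across your series. In chicken cells, a shift of that order can about double the signal, so I suspect shortening would falsely appear beneficial in yours.

Use separate pairs at one distance from the last required motif. For 330 bp, centre them 130, 200 and 280 bp into the reporter, respectively, to within 20 bp. Calibrate each on that line's genomic DNA. To check the slope in mouse cells, run all three pairs on two clones per cassette and plot enrichment against distance. Trust differences that persist at matched positions.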